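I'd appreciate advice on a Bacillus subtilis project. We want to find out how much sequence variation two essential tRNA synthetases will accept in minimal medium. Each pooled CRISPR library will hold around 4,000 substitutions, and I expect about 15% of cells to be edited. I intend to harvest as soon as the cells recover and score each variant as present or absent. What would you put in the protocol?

I would add serial passaging, because presence at recovery may not last. For fabZ, lpxC and murA in E. coli SX43 in rich medium, some edits vanish during further growth, so early scores are higher than late ones, and the gap varies between libraries. That is a reason to check your species and medium, where the timing could differ.

Put synonymous and known lethal edits in both libraries, and keep your planned harvest. Expand overnight, take a generation-zero sample, and split each library into three cultures. Stay at or below an OD600 of 0.5 and move at least 4 × 10^7 cells per transfer. Add up log2(final OD/starting OD), sampling at 5, 10 and 15 generations. At matched reads per variant, plot the share of edits below ten reads to see whether dropout flattens. Try growing longer if the lethal controls are still declining.

Don't label the late losses lethal, since some may just grow slowly. Later scoring is serviceable, without being demonstrably more accurate. Plan to score both synthetases at 15 generations, as detected over designed edits, and show the recovery scores too.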